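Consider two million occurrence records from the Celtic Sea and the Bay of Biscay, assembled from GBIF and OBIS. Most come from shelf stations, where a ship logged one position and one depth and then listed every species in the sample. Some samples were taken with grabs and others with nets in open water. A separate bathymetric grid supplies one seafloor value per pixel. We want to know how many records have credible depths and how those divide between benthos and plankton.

Measure depths downward. Let the true seafloor depth be B and the sample's height above it be h. The logged depth is B − h + e, where e is recording error. The pixel gives B + g, where g includes grid and position errors. Their difference is

d = −h + e − g.

High in the water, h dominates and d is negative. On the bottom, h = 0, so error alone decides whether deleting d > 0 removes a station's whole species list. Errors need not be symmetric, and the benthic share is unknown, so this algebra cannot predict the loss. In practice, allow for half of the records with depths, mostly on the shelf, with survivors only about 5% benthic.

Hence choose t from reported depth accuracy. Assign |d| ≤ t to benthos and d < −t to plankton, and retain d > t as unclassified.

A contour check excludes only records claiming more than, say, 500 m inside the shallower zone. Small errors rarely cause that, so well under 1% fail. Run and report both checks separately.

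This mechanism is unconfirmed and reported outcomes vary, so measure both rates on a random subset.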